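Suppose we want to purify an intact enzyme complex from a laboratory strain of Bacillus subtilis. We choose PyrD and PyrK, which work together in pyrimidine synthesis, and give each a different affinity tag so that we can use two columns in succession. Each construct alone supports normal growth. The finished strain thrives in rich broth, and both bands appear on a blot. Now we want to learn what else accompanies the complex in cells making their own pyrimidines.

That thriving culture arises because cells take pyrimidines from the broth, and those bands arise because the proteins are made. Neither requires a working complex. And each healthy parent tells you only that one tag is tolerated.

Could we settle it by looking at which subunits touch? Think about budding yeast. Arg5,6 is cut into a kinase and a reductase, so its C-terminal tag should miss the kinase, the piece that binds Arg2. Yet add an otherwise harmless C-terminal tag on Arg2, and the cells can require arginine. Change the genotype, and a different pair can fail. Perhaps a larger assembly is weakened, although that is an inference from plate growth in one background.

Our pair may well be fine, so let's find out. Take untagged, both single-tagged and double-tagged cells in the background we will harvest. Wash them, adjust to about OD 0.5, and spot tenfold dilutions on rich agar, minimal agar, and minimal agar with uracil. Does only the double need uracil, even in independent isolates? Then change a tag and test again. Feeding it uracil would just give you more cells with a faulty pathway.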